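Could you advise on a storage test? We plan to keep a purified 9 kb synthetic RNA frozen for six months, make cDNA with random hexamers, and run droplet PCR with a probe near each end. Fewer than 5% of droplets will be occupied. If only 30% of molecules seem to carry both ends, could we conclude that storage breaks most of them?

Unrelated fragments sharing a droplet would be the usual concern, but your loading makes that rare. I'm more interested in the fact that you judge the original by its copies. Whenever a molecule must show two landmarks to count as whole, a copy covering only one is indistinguishable from a break.

Hexamers start cDNAs all along your RNA, so its two ends can enter different droplets. You would underestimate integrity, and might abandon perfectly good storage conditions. At this length, largely intact RNA can read about 30% or less, so that result wouldn't establish damage.

Try one-step RT-ddPCR, which copies the RNA inside the droplets, and Poisson-correct the linkage for chance sharing. With two regions on purified synthetic RNA, this can come close to electrophoresis. Either workflow can still make intact RNA look fragmented, and labs get mixed results for unknown reasons. Before freezing anything, measure the fresh stock by electrophoresis and check that your droplet assay gives a similar intact fraction.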